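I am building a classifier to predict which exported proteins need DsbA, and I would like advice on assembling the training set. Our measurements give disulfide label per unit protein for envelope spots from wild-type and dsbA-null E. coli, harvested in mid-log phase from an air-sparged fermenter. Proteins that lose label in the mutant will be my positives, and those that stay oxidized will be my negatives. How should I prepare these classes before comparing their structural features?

The usual approach treats every unchanged spot as a negative, but that would put real substrates in your negative class. With plentiful oxygen, some acquire disulfides without DsbA quickly enough to outpace growth. Your classifier could end up learning which proteins oxidize easily in air.

Remeasure before training. Inoculate both strains thinly into completely filled, sealed screw-cap tubes, and grow an aerated pair in parallel. Keep the tubes closed until OD600 0.4, harvesting earlier if spare tubes show growth slowing. Immediately mix 1.8 mL with 200 µL of ice-cold 100% (w/v) TCA, chill for at least 20 minutes and label as before. Normalize to unaffected cytoplasmic proteins, then compute wild-type over mutant label per protein separately for each condition.

Envelope proteins reproducibly reaching 1.5 are provisional positives. Flag those that qualify only in sealed tubes, because they may manage without DsbA aerobically. Reserve the negative class for proteins that stay oxidized in both conditions, and examine vanished spots separately for degradation.

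Evidence for this oxygen effect comes from one strain background, so confirm that sealing deepens OmpA's loss of label in your mutant.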